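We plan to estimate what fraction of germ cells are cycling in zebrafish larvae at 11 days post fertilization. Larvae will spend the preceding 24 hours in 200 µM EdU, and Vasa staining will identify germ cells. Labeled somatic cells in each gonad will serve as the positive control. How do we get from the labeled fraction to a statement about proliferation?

The labeled fraction equals the fraction that would normally replicate, multiplied by the chance that such a cell labels. Somatic signal says nothing certain about that chance in germ cells, which can multiply unlabeled under this immersion. A zero therefore leaves the first factor unknown. Results differ between labs, so test your protocol on wild types whose untreated siblings show rising germ cell counts. If only the soma labels, measure proliferation in unexposed larvae instead, using whole-gonad counts and the share of Vasa-positive cells with phospho-histone H3 as a relative index.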